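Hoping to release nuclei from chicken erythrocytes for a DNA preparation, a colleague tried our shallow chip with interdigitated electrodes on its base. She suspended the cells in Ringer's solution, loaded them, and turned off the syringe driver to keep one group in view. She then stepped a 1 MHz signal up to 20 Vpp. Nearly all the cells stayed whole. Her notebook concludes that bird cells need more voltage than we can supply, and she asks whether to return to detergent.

This test cannot establish that. Negative dielectrophoresis moves stationary cells onto the electrode centres, where weak fields spare them, whereas flow forces them across successive high-field edges.

Retest while pumping at 1–2 mm/s. After several channel transits at full voltage, check whether cells still enter but neither exit nor collect inside. If so, reduce by 1 V per run until survivors emerge, then repeat at other speeds, keeping the outlet well under 50 °C. Voltages for mammalian blood may not transfer, so count intact effluent cells, distinguishing them from freed nuclei.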